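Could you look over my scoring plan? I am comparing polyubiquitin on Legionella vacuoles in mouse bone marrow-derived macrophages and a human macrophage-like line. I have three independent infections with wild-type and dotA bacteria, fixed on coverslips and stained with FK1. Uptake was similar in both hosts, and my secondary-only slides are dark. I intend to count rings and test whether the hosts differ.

Your dotA coverslips are the valuable detail, because they let you test detection in each host. FK1 also labels cytosolic polyubiquitin, which can hide rings. Neither similar uptake nor dark secondary-only slides exclude that.

Begin with the slides you have. Image everything at the same unsaturated settings, inspect the cytosol, and set your threshold from dotA vacuoles. If wild type stands clearly apart in both hosts, score at least 100 vacuoles per replicate, chosen without the ubiquitin channel. That is the likely outcome: intact marrow macrophages and U937 cells usually give about 55–80% positive.

Do check, though. Labs disagree about masking in U937, and it remains unconfirmed in Drosophila Kc167 cells.

Should bright cytosol swamp your wild-type control, break both hosts gently in cold, isotonic, detergent-free buffer with protease inhibitors and N-ethylmaleimide. Pellet the nuclei, spin the supernatant onto coated coverslips, then fix and stain. Confirm that the low-background host keeps its score and dotA stays negative. Until then, describe recruitment in the obscured host as not reliably assessable.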